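When does a clear difference from a control tell you nothing about the thing you added? Consider a bacterial metabolic mutant whose missing gene is supplied under a sugar-operated switch. Adding sugar restores a lost trait, but the sugar can do so without the gene, in some cases probably by providing a metabolic detour.

Or consider a gene editor intended to stop production of a reporter protein. Protein falls relative to cells with an untargeted editor, yet a targeted version that only nicks DNA can also lower it, by an unknown route. In each case, the control omits a procedure that has effects of its own.

**Exercise**

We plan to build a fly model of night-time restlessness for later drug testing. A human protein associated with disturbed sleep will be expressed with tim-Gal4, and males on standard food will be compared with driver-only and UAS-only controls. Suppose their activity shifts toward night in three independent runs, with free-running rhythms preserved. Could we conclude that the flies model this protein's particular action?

**Solution**

The human protein corresponds to the restored gene or the edit. Making an extra protein in clock cells corresponds to adding sugar or nicking DNA, and neither control does it. The entire shift could therefore be generic, and later drug tests could end up selecting treatments for an artifact.

Expression of even an unrelated protein with tim-Gal4 can change day/night activity while leaving period and rhythm strength intact. Disturbed protein homeostasis is a possible cause. Repetition and parental controls cannot exclude the effect, so specificity would remain unresolved.

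Before testing drugs, drive lacZ and luciferase alongside the human protein, matching background, copy number and preferably insertion site. Include all parental controls, with about 32 flies per genotype. Accept the shift as specific only if it differs consistently from both unrelated proteins and the parents. If they reproduce it, report no evidence of a specific effect.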